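With one copy of Ift88 deleted, a mouse's muscle stem cells can already be short of cilia, and its injured muscle can recover less well. I note that counting such animals as controls drags down the standard against which the full knockout is judged, so its defect looks smaller.

My other reading concerned worm embryos. Dextran, injected to show how a passive molecule spreads, concentrates around the division spindle for reasons nobody knows. A protein that truly concentrates there can look ordinary beside it. The mechanisms are unrelated, but each yardstick carries some of the very change it should reveal.

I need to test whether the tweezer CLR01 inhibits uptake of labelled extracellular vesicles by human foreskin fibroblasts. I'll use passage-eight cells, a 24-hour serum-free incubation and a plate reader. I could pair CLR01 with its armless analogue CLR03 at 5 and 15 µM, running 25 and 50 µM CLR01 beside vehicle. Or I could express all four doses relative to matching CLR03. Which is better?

The second is tidier, but it trusts my yardstick to stay neutral all the way up, and any signal that CLR03 removes will be taken off the measured inhibition. Damaged control wells would be my one-copy mice. Were they to keep only 70% of their cells, a real halving of uptake would look like a 29% drop, and I'd undersell the tweezer.

As it happens, CLR03 is the more toxic compound here. It reduces MTT viability above 16.7 µM, and CLR01 doesn't even at 50 µM. Since the trouble depends on dose, I needn't abandon the control as I would dextran. I'll take the first design. The threshold is thinly supported, so I'll titrate both compounds with MTT and nuclear counts, keeping matched pairs where both retain 90% of vehicle values. Higher CLR01 doses go against vehicle, with no claim that low-dose CLR03 controls for them.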